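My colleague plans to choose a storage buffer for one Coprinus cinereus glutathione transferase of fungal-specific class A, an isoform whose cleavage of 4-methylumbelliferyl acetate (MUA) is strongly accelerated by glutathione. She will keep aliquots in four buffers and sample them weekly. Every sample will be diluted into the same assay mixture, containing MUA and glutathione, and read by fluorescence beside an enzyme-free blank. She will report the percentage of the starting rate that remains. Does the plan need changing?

Go ahead as planned, with glutathione in every assay. It suits this enzyme and this question.

There is a situation in which measuring only with glutathione misleads. Fungal-specific class A enzymes from Coprinus cinereus and Phanerochaete chrysosporium slowly cleave MUA without it, and 5 mM glutathione leaves some isoforms undetectable even as it accelerates others. Anyone sorting uncharacterised isoforms into active and inactive must therefore score both conditions, each against its own blank.

Your colleague, however, is following a single isoform that is already known to be strongly accelerated. Assays with glutathione work well for such enzymes, and the large signal makes a partial loss during storage easy to measure. The slow glutathione-free reaction is not needed to rank her buffers.

She can proceed as follows.

1. Choose an enzyme dilution that gives a straight early trace. A strongly accelerated isoform can exhaust the MUA within minutes, which would make good and poor samples look alike at a late reading.
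2. Keep that dilution, the temperature and the reagent concentrations constant from week to week. A suitable mixture is 200 µL of 30 mM Tris-HCl, pH 8.0, with 200 µM MUA and 5 mM freshly prepared glutathione.
3. Include glutathione in the enzyme-free blank, because it cleaves MUA by itself. Add the same volume of storage buffer as the sample brings with it.
4. Read every minute, with excitation at 355 nm and emission at 460 nm and with unchanged instrument settings. Fit the initial slope and subtract the matching blank slope.
5. Divide each net rate by the net rate for that buffer on the first day, and multiply by 100.

Approve the plan, and choose the buffer that preserves the largest percentage over the storage period she needs.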